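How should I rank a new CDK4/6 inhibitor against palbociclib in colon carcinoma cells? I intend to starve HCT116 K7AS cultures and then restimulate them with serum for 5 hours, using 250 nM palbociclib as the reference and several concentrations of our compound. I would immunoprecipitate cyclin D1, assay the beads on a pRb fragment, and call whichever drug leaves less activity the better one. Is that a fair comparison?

**Best answer:** That assay could make your reference look ineffective. Under those conditions, palbociclib leaves CDK4 T172 phosphorylation and activity in cyclin D1 pull-downs while lowering both in p21 pull-downs. This is reproducible, but only judged by eye from blots, and your compound may behave differently.

Split each lysate, run both pull-downs, and present their phosphorylation and activity separately. Also blot lysate for pRb phospho-T826. Its fall near 250 nM palbociclib is anecdotal, so confirm that serum raises it and palbociclib lowers it. Then rank the drugs by the concentration that suppresses that signal.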